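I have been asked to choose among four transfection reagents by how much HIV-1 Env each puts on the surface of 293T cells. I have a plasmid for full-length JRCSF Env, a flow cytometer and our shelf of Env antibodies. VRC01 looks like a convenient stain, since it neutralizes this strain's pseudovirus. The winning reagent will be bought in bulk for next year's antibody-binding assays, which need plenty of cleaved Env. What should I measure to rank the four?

VRC01 would make all four reagents look poor. On transfected 293T cells, JRCSF is well expressed and behaves as efficiently cleaved, yet it barely stains with VRC01 or b12, although both neutralize its pseudovirus. I would be ranking signals near background, and a low VRC01/F105 ratio could then talk me out of a good plasmid.

I need an expression marker outside the CD4 binding site, so I will use 2G12 and subtract the signal from mock-transfected cells. For cleavage, I will compare PGT151 with 2G12 and, separately, the non-neutralizing antibody F105 with 2G12. Strong PGT151 and weak F105 binding would support cleavage, though indirectly.

Why is the VRC01 staining so faint? The glycosylation site at position 197 limits binding in JRCSF, probably because its glycan blocks access. My choice does not depend on that explanation being right, because 2G12 reports expression either way.

I will keep the JRCSF plasmid, stain all four transfections together and order the reagent that gives the most surface Env by 2G12.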